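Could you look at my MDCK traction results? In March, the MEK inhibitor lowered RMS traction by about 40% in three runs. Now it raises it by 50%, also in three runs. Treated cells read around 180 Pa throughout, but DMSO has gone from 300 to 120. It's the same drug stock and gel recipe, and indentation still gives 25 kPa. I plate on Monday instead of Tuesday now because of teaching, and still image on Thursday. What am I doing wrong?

Probably nothing is wrong with your technique. My bet is the extra day of growth, since your controls changed and your treated cells didn't. Epithelial traction can fall two- to threefold between about 80% coverage and a closed sheet, and MEK-inhibited cells can lack that drop. A steady 180 Pa would then look low against a nearly confluent control and high against a closed one, so both results may be right.

There are three causes worth considering, in this order:

- The controls are more confluent. Compare coverage and cells per area in your March and current images, which is the quickest check. If gaps have closed or density has risen, seed about half as many on Monday, since MDCK can easily double in a day.
- The monolayer is older. Junctions mature and migration slows with time after confluence, even at similar density. If so, restore the 48 hours by imaging on Wednesday or having someone plate on Tuesday.
- The medium is spent. This would hit the faster-growing controls hardest, so feed both groups the day before imaging, maintaining drug and DMSO. If you dose at plating, exposure has also grown by a day, so restore the March duration.

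For the next run, use one gel batch and plate Monday at your usual density, Monday at half density, and Tuesday as in March. Give each drug or DMSO, feed them alike, and image on Thursday. Add Hoechst after the traction images, then record coverage and count nuclei before removing the cells.

If the half-density and Tuesday controls both return to about 300 Pa, confluence explains it. If only Tuesday recovers, culture age matters, and if all three recover, it was feeding. If none does, thaw an early vial and check your serum lot, collagen and crosslinker, since indentation says nothing about the coating.

Keep both datasets and plot traction against coverage and density. If confluence is the cause, keep Mondays and run both groups at about 80% and fully closed, seeding more where the drug slows growth. Report each state separately. If treated cells stay flat, conclude that they lack the drop at confluence, which needn't mean increased contractility. To see whether MEK affects contractility independently of growth, image the same fields before and an hour or two after dosing.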